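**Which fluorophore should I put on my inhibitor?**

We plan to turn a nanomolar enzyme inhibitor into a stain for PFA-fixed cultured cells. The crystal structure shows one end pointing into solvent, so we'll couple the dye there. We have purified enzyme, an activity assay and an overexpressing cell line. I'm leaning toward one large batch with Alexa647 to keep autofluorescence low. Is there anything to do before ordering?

**Best answer**

Order small amounts with two or three dyes first. A dye can change binding even when it is attached at a solvent-exposed position, and on some inhibitors the choice shifts potency more than 100-fold. A dark background is little use if the probe barely binds.

Measure each conjugate beside the unconjugated inhibitor in your own activity assay. A published value for the parent won't do, since apparent affinity varies greatly between methods.

Then stain live and fixed overexpressing cells identically, with and without preincubation in excess unlabeled inhibitor. The fixed cells matter most, because a conjugate can stain live cells and still fail after PFA.

- If both give signal that the competitor blocks, move on to endogenous material with a knockout control.
- If only live cells do, try another dye.
- If neither does and potency has dropped, try another dye or linker.
- If signal survives competition, lower the probe concentration and image unstained cells.

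Place the large order for a conjugate that stays potent and gives blockable staining after fixation.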